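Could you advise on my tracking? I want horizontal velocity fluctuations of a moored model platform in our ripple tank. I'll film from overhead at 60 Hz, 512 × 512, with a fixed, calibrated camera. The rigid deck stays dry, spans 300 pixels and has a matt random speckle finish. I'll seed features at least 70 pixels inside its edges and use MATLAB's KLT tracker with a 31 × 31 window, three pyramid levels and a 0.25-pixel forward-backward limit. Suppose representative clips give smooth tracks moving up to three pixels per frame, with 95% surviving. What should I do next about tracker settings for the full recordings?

Whether anything needs changing depends first on how far the features move between frames. With three pyramid levels, the coarsest image is reduced fourfold, so your largest step of three pixels becomes less than one pixel there. That is comfortably within the tracker's capture range, with room for somewhat livelier motion in the full recordings.

A less obvious concern is how much of the scene each window sees at that coarse level. A 31-pixel window then covers about 124 original pixels, reaching roughly 62 from its centre. If it included water, moving ripples and glints could pull the estimate, possibly consistently enough to pass the forward-backward test. Your 70-pixel inset keeps the window on the deck, however, and because the deck is rigid, that margin travels with the features. Pyramid smoothing might admit a trace of the edge for the outermost points, but the final refinement uses only deck texture at full resolution.

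Changes in appearance could also upset the match. Here the finish is matt and dry, so there should be no sliding highlights or droplets, and random speckle offers no repeating pattern to jump between. Yaw is unlikely to matter either, since the observed displacements allow very little rotation within one window from frame to frame.

Finally, longer recordings give KLT more time to drift and lose points. Slow drift matters mainly for absolute position, and contributes little to velocities obtained from neighbouring frames. Losing 5% of the points in representative clips is also unremarkable when all the survivors describe the same rigid body. Smooth tracks alone would not prove accuracy, but together with this geometry and a tight rejection limit, they leave no particular failure for a parameter sweep to investigate.

Keep the 31 × 31 window, three levels, 0.25-pixel limit and present seeding margin, and go on to process the full recordings. I am confident these settings suit the motion you describe.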